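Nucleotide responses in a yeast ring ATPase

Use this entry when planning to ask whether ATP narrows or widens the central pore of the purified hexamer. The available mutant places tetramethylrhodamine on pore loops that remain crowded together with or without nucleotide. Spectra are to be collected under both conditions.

1. Treat A520/A554 only as a state indicator. Dye stacking raises it as acid separates heavily labeled gate sites in a detergent-solubilized KcsA variant. That reversal is not established for this ATPase, but where dyes can always touch, allow for either direction.
2. Measure anisotropy at roughly 0.5 and 0.05 dyes per subunit, with and without ATP. The sparse-minus-heavy difference reflects energy transfer between neighbors.
3. Check that lifetime is unaltered, since shortening inflates anisotropy.
4. With that confirmed, record widening if ATP reduces the difference and narrowing if ATP enlarges it.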